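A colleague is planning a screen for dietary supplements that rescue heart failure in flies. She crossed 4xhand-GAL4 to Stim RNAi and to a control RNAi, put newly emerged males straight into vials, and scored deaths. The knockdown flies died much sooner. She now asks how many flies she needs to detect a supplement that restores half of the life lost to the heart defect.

A power calculation from these curves would leave the screen too small. This knockdown also damages wings, probably through hand expression in the wing hearts, and may leave flies stuck in food. Limited evidence suggests that this inflates the cardiac lifespan deficit about 2.5-fold. She should repeat the pilot, removing both wings from every knockdown and control fly on the day of eclosion, and cross-check with tinC-GAL4, which spares the wings. She can then size the screen to detect half the difference between the wingless median lifespans.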